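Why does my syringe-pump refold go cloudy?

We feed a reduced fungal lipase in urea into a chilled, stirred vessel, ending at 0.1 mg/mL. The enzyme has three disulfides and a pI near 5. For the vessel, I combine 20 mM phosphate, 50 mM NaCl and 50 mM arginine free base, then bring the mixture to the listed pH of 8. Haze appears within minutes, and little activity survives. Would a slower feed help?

It might, but examine your acid addition before changing the pump. Left alone, that much arginine base carries dilute phosphate from pH 8 to roughly 10–10.5, whether it sits in a dialysis bath or a stirred vessel. The listed value may describe only the starting phosphate. Forcing the finished mixture down can sacrifice part of the benefit, plausibly by weakening charge repulsion and slowing disulfide exchange. Slower feeding would restore neither.

Remake the phosphate and NaCl at pH 8.0, and only afterwards stir in arginine at 8.71 g/L. Chill it, note the pH, and fill three small vessels. Give the first no acid, and take the others to 9 and 8 with HCl. Feed all three identically.

Read turbidity at 340 nm, centrifuge, and assay the supernatants in the same assay buffer. Scale up according to total activity, since clear solutions can contain misfolded lipase.

Support for the alkaline effect is limited, and your enzyme may prefer pH 8. Use fresh urea and a short, cold incubation to limit carbamylation and other damage.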